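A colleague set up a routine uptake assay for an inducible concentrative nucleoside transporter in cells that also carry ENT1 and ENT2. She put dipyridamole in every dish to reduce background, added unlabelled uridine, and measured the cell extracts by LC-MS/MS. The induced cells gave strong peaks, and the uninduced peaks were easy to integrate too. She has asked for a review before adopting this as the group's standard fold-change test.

Strong peaks do not show that dipyridamole helped. With unlabelled uridine, it can lift controls so much that the fold change roughly halves, even as the induced signal grows. It may trap the cells' own uridine, though this is unproven. She should run it beside 50 nM NBMPR and no inhibitor, each with substrate-free blanks to reveal retention. She should then adopt whichever gives the highest induced/uninduced ratio without blank subtraction, probably NBMPR. That choice holds only for uridine, since gemcitabine can do best with dipyridamole.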